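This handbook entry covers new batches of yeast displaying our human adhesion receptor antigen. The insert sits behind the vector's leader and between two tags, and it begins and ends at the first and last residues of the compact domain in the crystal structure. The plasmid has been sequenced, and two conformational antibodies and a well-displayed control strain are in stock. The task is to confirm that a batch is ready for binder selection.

Extra trimmed constructs are worth building when an insert carries a native signal peptide or a hydrophobic membrane-proximal stretch outside its fold, since either can suppress both tags and conformational binding. This insert consists only of the folded domain. There is nothing to remove, and cutting further could damage it, so use the existing construct.

1. Induce three independent cultures, because induction varies from one culture to another.

2. Set voltages with the control strain and include unstained cells, so that bright and background signals are both on scale.

3. Stain both tags. The N-terminal tag reports total display and the C-terminal tag reports full-length display, so losing only the latter suggests truncation.

4. Stain with both conformational antibodies, because tags alone do not establish folding.

5. Heat aliquots for ten minutes at 45 to 75 °C, then cool and stain them. Falling binding confirms that the antibodies depend on the fold.

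6. Release the batch if tags and antibodies stain clearly. Good tags with weak binding by validated antibodies point to the fold itself.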